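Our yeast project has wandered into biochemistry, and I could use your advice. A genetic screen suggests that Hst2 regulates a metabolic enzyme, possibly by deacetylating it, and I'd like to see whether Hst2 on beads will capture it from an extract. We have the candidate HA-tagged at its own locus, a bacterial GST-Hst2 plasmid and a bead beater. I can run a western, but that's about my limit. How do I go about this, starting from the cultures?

Make GST-Hst2 and GST alone, then compare how much HA signal each captures.

1. Grow 250 mL of each in BL21 to OD600 0.6. Induce with 0.2 mM IPTG overnight at 18 °C.
2. Sonicate the pellets in 10 mL of 50 mM Tris pH 7.5, 150 mM NaCl, 0.1% NP-40, 10% glycerol and 1 mM DTT with EDTA-free protease inhibitors. Use this buffer, cold, throughout.
3. Spin at 15,000 g for 20 minutes, rotate each supernatant with 200 µL glutathione beads for an hour, and wash three times. Estimate yield against BSA on a Coomassie gel.
4. Grow two 100 mL yeast cultures to OD600 0.8 under your screen's conditions, one with nicotinamide to inhibit sirtuins. Otherwise your candidate may already be deacetylated and bind poorly despite a good input. Try 10 mM throughout growth, checking that the cells grow well, as yeast may need a different dose.
5. Harvest each and beat with glass beads in 1 mL buffer for six 30-second bursts, icing between, then spin as above.
6. Save 2% as input. Rotate 1 mg of each extract with beads carrying 10 µg of each bait for two hours at 4 °C. Leave out NAD+, which allows turnover.
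7. Wash quickly three times, boil in 30 µL sample buffer, and blot for HA, comparing each sample with its own input.

A band with GST-Hst2 but not GST supports binding, and more capture after nicotinamide suggests a substrate without proving it. If all are blank, try extract from an hst2 deletion, where acetylation may be higher. Substrates often bind fleetingly, so your best fallback is immunoprecipitating the HA-tagged enzyme from both strains with 10 mM nicotinamide present and blotting for acetyl-lysine.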